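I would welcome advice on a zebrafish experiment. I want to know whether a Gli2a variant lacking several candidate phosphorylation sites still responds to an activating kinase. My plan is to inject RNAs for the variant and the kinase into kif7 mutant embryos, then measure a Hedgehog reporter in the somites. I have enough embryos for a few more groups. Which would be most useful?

Add no-kinase groups for both the variant and wild-type Gli2a, and repeat the set in embryos with functional Kif7. In fly wing discs lacking the related scaffold Cos2, activated Fused can stimulate wild-type Ci while responsive site mutants stay flat or fall. That is only a risk in fish, and these groups check for it.

If both proteins rise above their own baselines, use the kif7 mutants. If only wild type rises, judge the variant with Kif7 present, including at normal Hedgehog-responding sites with and without that kinase's activity.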